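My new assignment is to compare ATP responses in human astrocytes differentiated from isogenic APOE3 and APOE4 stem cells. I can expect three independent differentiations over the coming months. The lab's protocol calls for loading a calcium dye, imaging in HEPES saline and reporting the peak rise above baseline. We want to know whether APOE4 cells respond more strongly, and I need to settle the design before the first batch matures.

I should begin by running both genotypes in our saline with and without 10% fetal bovine serum, in all three differentiations. My reason comes from one pair of immortalized mouse astrocyte lines, where the effect is established. There, a few minutes without serum lipoproteins raises APOE3 ATP peaks to APOE4 levels and wipes out a difference of about 2.5-fold. Human cells may or may not do this, but with saline alone I couldn't tell a true match from a hidden difference.

I'll split sister coverslips into four groups and give each five minutes to equilibrate in its bath. The serum groups will have serum in their washes, perfusate and ATP solution. For each differentiation, I'll calculate the APOE4-to-APOE3 peak ratio in both baths. I'll also apply ionomycin at the end to see whether the dye has room above the ATP peaks, and repeat with a lower-affinity dye if it doesn't.

If the genotype gap changes with serum, I'll report both conditions, since nobody knows which better represents the brain. If it stays the same and the dye isn't saturated, I'll keep our saline.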